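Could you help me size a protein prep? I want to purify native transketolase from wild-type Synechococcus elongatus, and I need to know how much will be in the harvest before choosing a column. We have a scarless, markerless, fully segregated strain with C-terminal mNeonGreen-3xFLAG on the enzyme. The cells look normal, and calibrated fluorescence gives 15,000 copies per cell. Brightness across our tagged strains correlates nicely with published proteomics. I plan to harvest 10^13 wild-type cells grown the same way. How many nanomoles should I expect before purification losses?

Proteins carrying this C-terminal tag in S. elongatus tend to be about half as abundant as their untagged forms, even after a scarless edit. Plan for **about 500 nmol**, although your count taken directly gives 250 nmol.

Core metabolic enzymes are not exempt, and better optical calibration would not help, because the tagged cells really contain less protein. Your correlation cannot settle the matter either. Halving every value in a collection leaves its correlation unchanged.

Here is how I would proceed.

1. Keep the count from your segregated, markerless strain. An intermediate strain that still carries its cassette may be brighter. Confirm that the fusion localizes normally, since the default does not apply otherwise.

2. Divide by r, the tagged abundance as a fraction of the wild-type abundance. With a working value of 0.5, you get 30,000 copies per wild-type cell.

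3. Multiply by 10^13 cells and divide by Avogadro's number. This gives about 500 nmol of subunits.

4. Leave room on both sides. Roughly 375 to 600 nmol is a reasonable planning range, but the evidence covers few proteins. Yours could lose more, or nothing at all.

5. If the column choice is costly, measure r first. Grow tagged and wild-type cultures in parallel, about four of each, and quantify their shared transketolase peptides in whole-cell lysates by mass spectrometry. Scale each sample to its overall proteome. Look at any binding partners, but avoid using them as references, because they can decline with the fusion.

6. Blot the tagged lysate to see whether cleaved fluorophore is adding to your count. If you can find an absolute value for untagged cells grown similarly, check that your corrected estimate divided by that value is near one.

For later preps involving another species, tag or terminus, determine r anew. Sec-exported proteins also fall outside this default, as their fluorophores may fold poorly.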